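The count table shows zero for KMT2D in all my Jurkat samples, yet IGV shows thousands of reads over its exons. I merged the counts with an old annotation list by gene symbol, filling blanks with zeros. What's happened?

Most likely the symbols didn't match, and filling blanks with zeros disguised the failed merge. KMT2D used to be called MLL2 (and sometimes MLL4), so your old list probably has it under an earlier name. Look up KMT2D, or ENSG00000167548, in the original count file. If the counts are there, the merge is the culprit.

Redo it using Ensembl gene IDs with the version suffixes removed, taking symbols from the same GTF you counted against. Keep every row of the count table and leave unmatched annotations as NA. Avoid renaming by alias, because MLL2 and MLL4 have both also been used for KMT2B. Other renamed genes will have been lost too, so list the unmatched rows, check that column totals agree before and after merging, and rerun any downstream analysis.

If the original file also shows zero, check that the gene is in your GTF and that the strandedness setting matches your library, then recount.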